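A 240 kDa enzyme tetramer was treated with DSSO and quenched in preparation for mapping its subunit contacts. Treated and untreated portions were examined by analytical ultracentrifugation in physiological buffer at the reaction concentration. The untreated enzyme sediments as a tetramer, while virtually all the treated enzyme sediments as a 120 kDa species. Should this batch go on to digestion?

Work backward from how a half-mass signal can form. Either the halves were already apart in the tube, or the measurement separated them.

The second route matters on native gels. DSSO may modify lysines and weaken a small interface without bridging it, allowing halves that hold together in solution to part during prolonged electrophoresis. That mechanism is unproven, but new gel bands warrant size-exclusion chromatography before anything is thrown away.

Here the signal came from ultracentrifugation, so electrophoresis cannot have produced it. The enzyme was measured in solution at its working concentration, and the untreated portion survived the same conditions. It follows that the treatment really dissociated the tetramer.

The usable amount equals total protein multiplied by the fraction recoverable as intact complex. That fraction is close to zero, so a column would have essentially nothing to rescue. Digesting the dimers would not map the contact between them.

Accept the result and discard this batch. Try milder treatment on fresh enzyme, and check its assembly the same way.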